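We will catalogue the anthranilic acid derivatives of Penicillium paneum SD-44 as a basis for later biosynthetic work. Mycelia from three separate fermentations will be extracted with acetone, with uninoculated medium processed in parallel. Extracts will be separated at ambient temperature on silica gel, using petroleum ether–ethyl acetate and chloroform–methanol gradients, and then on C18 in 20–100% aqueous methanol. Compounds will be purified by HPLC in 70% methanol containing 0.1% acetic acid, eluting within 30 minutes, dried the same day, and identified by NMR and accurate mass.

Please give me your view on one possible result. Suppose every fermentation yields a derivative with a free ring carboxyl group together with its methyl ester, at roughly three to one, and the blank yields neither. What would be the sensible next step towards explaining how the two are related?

The sensible next step is to test whether the fungus makes the ester by methylating the acid, most plausibly with an S-adenosylmethionine-dependent carboxyl methyltransferase. Feed cultures [methyl-13C]methionine and look for enrichment of the ester methyl by mass spectrometry and NMR. Then supply ring-labelled acid and follow its conversion to ester over time.

A methyl ester isolated using methanol naturally raises the thought that it formed during purification, and the medium blank cannot address that because it contains no acid to esterify. The chemistry makes this very unlikely here, however. Anthranilic acids esterify sluggishly, usually needing strong acid and hours of heating in methanol. Your extraction uses acetone, the columns run at ambient temperature, and the HPLC step involves only dilute acetic acid in aqueous methanol, followed by same-day drying. Neither that nor ordinary silica should convert anything approaching a quarter of the material. Both compounds can reasonably be catalogued as fungal products, supported by their recovery from all three fermentations and absence from the blank.

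Their co-occurrence does not establish which comes first, since the acid could also arise by enzymatic hydrolysis of the ester. Methionine labelling will identify the methyl source, while the precursor feeding will test the direction. If both support methylation, follow with a cell-free assay containing the acid and S-adenosylmethionine, and a search for candidate methyltransferase genes.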